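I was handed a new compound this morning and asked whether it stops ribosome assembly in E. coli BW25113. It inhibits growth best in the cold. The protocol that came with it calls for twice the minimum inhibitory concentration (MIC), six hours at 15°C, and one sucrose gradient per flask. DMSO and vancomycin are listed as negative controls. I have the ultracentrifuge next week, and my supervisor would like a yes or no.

A quick answer would call any new 40S peak a stalled 50S subunit, and I could get such a peak from vancomycin. About one doubling with that drug at this temperature can leave a particle between the subunits, possibly from lysis. That rests on little evidence, so I won't guess its size, but I can't count on a clean control. My compound might cause similar damage.

First I'll measure the MICs and doubling time at 15°C. I'll add a chloramphenicol flask, because blocking translation can give odd particles within an hour, and I'll sample all four flasks every time.

The biggest change is timing. I'll put [14C]-uridine in with the drugs and, assuming a six-hour doubling, harvest at about four minutes, 55 minutes and six hours. Counts will reveal new particles, while A260 will show the whole population. I'll also check turbidity and RNA in the medium. If I see lysis, or vancomycin grows a peak, I'll fall back on earlier harvests. Anything seen only at six hours stays under suspicion.

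Next I need to know what the particle contains. Absolute 16S and 23S amounts will tell me which subunit it belongs to. Primer extension will give immature/total for each, which I must compare fraction by fraction with DMSO, since over a third of the 16S in a healthy 30S peak can be unprocessed. I'll run mass spectrometry against 15N ribosomes and look for RbfA and DeaD, because absent late proteins alone could mean breakdown.

Then I'll see whether it can finish. After washout and a 1000-fold excess of unlabeled uridine, I'll follow the counts into mature particles for three hours. DMSO gets chased too, as leftover label keeps entering for around 30 minutes.

I'll report direct inhibition only if all this holds and bulk translation, cell-free translation and ribosomal protein synthesis survive above the MIC.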